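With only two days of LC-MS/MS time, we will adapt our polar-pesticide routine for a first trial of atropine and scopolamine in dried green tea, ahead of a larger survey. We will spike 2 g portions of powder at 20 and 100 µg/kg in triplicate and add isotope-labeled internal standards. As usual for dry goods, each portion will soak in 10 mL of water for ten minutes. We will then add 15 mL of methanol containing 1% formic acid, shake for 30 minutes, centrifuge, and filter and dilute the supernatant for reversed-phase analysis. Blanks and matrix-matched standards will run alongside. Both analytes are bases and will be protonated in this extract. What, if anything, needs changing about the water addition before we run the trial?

The instrument will see intact alkaloid that reaches the supernatant, relative to its labeled standard, so the question is whether ten minutes in plain water could destroy some or leave it out of reach. Being protonated in the final extract doesn't settle that, because the acid arrives after the soak.

Both compounds are esters, so I'd think about hydrolysis first. To matter within minutes at room temperature, that would need alkali or an enzyme. Wet green tea is mildly acidic, somewhere around pH 5 to 6, where chemical hydrolysis is far too slow. An enzyme waking up on rehydration could be a concern in raw plant powder, but green tea is steamed or pan-fired specifically to inactivate its enzymes. Your labeled standards also go in before the water, so they would share any loss with the spikes.

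Could the soak let the cations stick to polyphenols or acidic cell-wall material? It could, but that binding is reversible, and what counts is where they end up after shaking. You finish with about 60% methanol and 0.6% formic acid. The acid largely neutralizes the carboxylate binding sites, the methanol weakens association with polyphenols, and the alkaloid salts are very soluble in that mixture. There is also no partitioning step in which their charge could send them into a discarded layer.

Then there's the possibility that spikes extract well while real contamination stays inside fragments of weed or seed. Spiked samples can't measure that, but water swells dry tissue and dissolves alkaloid salts, so it argues for keeping the soak. At 5 mL per gram, you have enough to wet the powder thoroughly.

Does the volume cost too much signal? The low spike is 40 ng in about 25 mL, or 1.6 ng/mL. Even a tenfold dilution leaves 0.16 ng/mL, which I'd expect to be measurable for such readily ionized amines. Caffeine and catechins will come along and may suppress ionization, but the labeled standards and matrix-matched calibration correct for that, and the blanks check for interfering peaks.

Nothing about the water addition needs changing. Keep the 10 mL and the ten minutes, and run the trial as planned.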